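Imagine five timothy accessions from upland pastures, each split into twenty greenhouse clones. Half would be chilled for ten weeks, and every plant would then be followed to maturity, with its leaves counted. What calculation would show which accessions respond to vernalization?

The material is cloned greenhouse timothy, in which final leaf count usually stays level however much cold helps heading. Subtracting counts thus gives roughly zero for responders and non-responders alike, so the calculation must use heading.

Heading reflects both cold and day length. Since 12 h blocks flowering and 20 h can mask a cold requirement, isolate the cold effect by growing both groups together at 16 h.

Subtract chilled from unchilled days to heading, and compare the proportions heading separately. Report earlier or more complete heading after cold as a response at 16 h.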